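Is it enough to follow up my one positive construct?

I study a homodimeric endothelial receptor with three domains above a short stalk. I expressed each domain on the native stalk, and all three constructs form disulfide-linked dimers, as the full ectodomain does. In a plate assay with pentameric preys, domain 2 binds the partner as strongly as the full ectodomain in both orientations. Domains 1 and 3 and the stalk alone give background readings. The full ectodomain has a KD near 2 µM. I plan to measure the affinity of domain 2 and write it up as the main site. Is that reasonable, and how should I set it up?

Yes, go ahead. The time to distrust this kind of screen is when splitting a homodimer may have destroyed its pairing, especially if the full protein binds and none of its pieces does. In that situation, every negative domain deserves surface plasmon resonance (SPR), because one may bind normally on a chip. The reason for that disagreement is unsettled. Your constructs keep the native stalk and remain dimers, however, and one already accounts for the full signal. Ordinary confirmation of the hit by SPR is appropriate.

1. Put roughly 150 response units of biotinylated tag alone in the reference channel of a streptavidin chip. Capture domain 2 and the full ectodomain in equal molar amounts, scaling the reference level by the ratio of construct mass to tag mass.
2. Take the partner straight from gel filtration, preferably in monomeric form. Multimers would give you a misleadingly low KD.
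3. Run a series from about 0.2 to 20 µM. A flow of 20 µl/min suits equilibrium readings, while 100 µl/min suits kinetics.
4. After reference subtraction, fit the steady responses with R = Rmax × C / (KD + C), taking C as the partner concentration. Compare the KD and dissociation rate of the two constructs, with both on the surface.
5. Work out the one-site maximum by multiplying the captured response by partner mass over construct mass, using the mass of one chain. If the fitted maximum is low but the KD is normal, only some of the captured material may be active.
6. Make sure repeated injections coincide after regeneration, and do the measurement again with separately prepared proteins.

If domain 2 shows specific binding that saturates with an affinity close to that of the full ectodomain, report it as the main site. Describe domains 1 and 3 as showing no detectable binding in the plate assay. Since all your constructs are dimers, leave open whether binding requires dimerisation.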